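An extra 26 Da on a peptide can come from acetaldehyde in the triethylamine used to prepare it, even from a fresh bottle. I've also been reading about oxygenase assays, where supplementary iron can replace a peroxide product with an equal-mass isomer, probably by breaking its oxygen–oxygen bond. Each procedure makes something that then passes for a finding.

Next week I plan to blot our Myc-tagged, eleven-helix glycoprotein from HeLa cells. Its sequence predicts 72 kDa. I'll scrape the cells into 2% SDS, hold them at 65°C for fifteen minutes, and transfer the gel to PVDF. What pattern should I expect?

I am also counting on a reactive step to have only one effect. Hot detergent takes the place of the base or iron, and the hydrophobic helices are my vulnerable material. Neither chemical example tells me where a new band would land. That is specific to multipass proteins, whose glycosylated monomers can run below prediction, where I might dismiss mine as a fragment.

Direct SDS extraction at just 65°C can drive most of such a protein into a tidy aggregate about 25% higher. I might therefore see a faint monomer in the sixties and a strong false glycoform near 80 kDa, though those positions are guesses. Before assigning either, I'll extract membranes from the same cells in 1% dodecyl maltoside overnight at 4°C, then denature overnight in reducing sample buffer without heating. In adjacent lanes, an aggregate should fade with gentle handling while the monomer strengthens.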